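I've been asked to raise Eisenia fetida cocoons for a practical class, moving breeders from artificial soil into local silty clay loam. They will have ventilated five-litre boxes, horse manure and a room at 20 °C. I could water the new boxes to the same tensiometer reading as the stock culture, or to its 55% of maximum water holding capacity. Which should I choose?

Either way I'm copying a number between materials. That only works if the number doesn't depend on something peculiar to the first; otherwise I'll predict the old performance and get something else. DNA chemists find this when their usual exchange rates prove far too optimistic for peptide nucleic acid, probably partly because it pairs more strongly.

My percentage depends on pore structure. The loam's fine pores would keep much of that water from the worms, even at 60%, where suction can approach −1,600 hPa. I could run short of cocoons and blame the breeders.

I'll use the tensiometer, since suction expresses water availability in either soil. The stock should read about −40 hPa. I'll begin the loam at 75% of capacity, adding the last water without stirring to avoid compaction, and wait two days before adjusting it to match. Then I'll add the worms, weigh each box and maintain that moisture by topping up.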